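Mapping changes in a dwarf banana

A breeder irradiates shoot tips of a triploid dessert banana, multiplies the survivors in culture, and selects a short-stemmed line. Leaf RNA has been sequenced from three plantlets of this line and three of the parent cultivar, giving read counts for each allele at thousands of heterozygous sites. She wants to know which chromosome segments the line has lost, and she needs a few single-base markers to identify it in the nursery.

Compare each plantlet separately with the parent, looking for runs of neighboring genes where an allele is lost or depleted. Cultured plantlets can carry different deletions or mixtures of cell lineages. Pooling dilutes these losses, and requiring agreement lets one intact plantlet erase even the line's commonest deletion. Therefore, keep regions seen only once. Genotype each in genomic DNA from dozens of plantlets and several organs per plant, alongside parental controls, to establish prevalence and chimerism. Confirm copy number by digital PCR. Reserve agreement among all replicates for the single-base nursery markers.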